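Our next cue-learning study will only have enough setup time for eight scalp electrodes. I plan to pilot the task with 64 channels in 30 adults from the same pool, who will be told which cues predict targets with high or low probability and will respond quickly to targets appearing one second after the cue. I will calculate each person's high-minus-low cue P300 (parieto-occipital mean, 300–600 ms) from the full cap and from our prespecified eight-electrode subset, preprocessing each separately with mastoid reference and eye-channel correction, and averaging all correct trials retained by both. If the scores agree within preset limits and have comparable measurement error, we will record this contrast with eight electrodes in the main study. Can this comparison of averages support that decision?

The comparison must show that eight electrodes, used alone, would give much the same score as the full cap. Dense coverage matters for average referencing, component-based artifact removal and interpolation. Here the reference is the mastoids and ocular correction uses eye channels, so neither depends on the omitted sites. Separate preprocessing also prevents the subset from borrowing them to repair a bad channel.

Spatial sampling comes next. The P300 is broad, so a few electrodes should approximate its parieto-occipital mean, although they will average away less local noise. Poor placement would appear as disagreement, and extra noise as greater measurement error. Both are tested, and prespecification prevents choosing a flattering subset.

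Using only trials retained by both pipelines could hide artifacts that only the full cap detects. However, an artifact can affect the reduced score only through its scalp, mastoid or eye channels, all of which the reduced pipeline inspects for itself. Any borrowed benefit should therefore be small, while matching trials keeps differences in trial sampling from being mistaken for an effect of montage. The scores also share noise, so agreement alone does not establish reliability, but the decision concerns what is lost by removing electrodes, which this pairing isolates.

The task raises a further possibility. A highly predictive cue invites preparation, so an anticipatory slow wave may overlap the 300–600 ms window. That bears on the interpretation of the contrast with either montage, and if the subset weights the wave differently, the agreement test will register it. Activity evoked by the target begins after the window closes.

Finally, the result must transfer. Agreement between averages would not validate single-trial learning curves or scalp maps, but the stated aim is to record this same averaged contrast in adults from the same pool.

The comparison can therefore support the decision. The pilot should proceed as planned, with eight electrodes adopted if both criteria are met.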